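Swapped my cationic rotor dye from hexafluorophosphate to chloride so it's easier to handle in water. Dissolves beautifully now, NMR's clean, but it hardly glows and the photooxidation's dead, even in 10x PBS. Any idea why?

Most likely you've made it too soluble to aggregate. The hexafluorophosphate salt packs into particles that lock the rotors, whereas the dissolved chloride twists freely and loses its excitation as heat. That kills both emission and the triplet formation needed for photooxidation. Even 10x PBS needn't help, because it mostly supplies more chloride, which pairs only weakly with the dye.

Put the anion back in situ. To 10 to 50 µM dye in water, add 1, 10 and 100 equivalents of KPF6 or NaPF6 with fast stirring, and look under a UV lamp after a few minutes. Returning glow and scatter would confirm it. Run the oxidation at the lowest level where emission plateaus, alongside the old salt if you have any, as too much will cause flocculation. That way you keep the convenient chloride stock.

If it stays dark, try it in glycerol. Bright emission there means the rotor is fine and needs a stronger push to aggregate, so raise the dye concentration or try bistriflimide. If it's dark there too, compare its absorption spectrum with the original and suspect a quencher from the exchange that NMR misses, such as iodide or metal residues. Reprecipitating as the hexafluorophosphate and washing well is then your fallback.

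If glow returns but activity doesn't, drop the PBS, since all that salt lowers oxygen solubility and can clump the particles.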